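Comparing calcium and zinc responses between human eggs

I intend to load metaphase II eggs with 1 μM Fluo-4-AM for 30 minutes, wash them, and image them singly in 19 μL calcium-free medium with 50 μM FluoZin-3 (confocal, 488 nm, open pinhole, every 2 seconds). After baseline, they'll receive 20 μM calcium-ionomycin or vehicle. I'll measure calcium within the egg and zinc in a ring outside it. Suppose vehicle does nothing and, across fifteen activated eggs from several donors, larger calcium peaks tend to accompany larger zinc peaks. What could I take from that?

Because the dyes share a spectrum and the pinhole is open, Fluo-4 light could reach the ring and create a correlation. However, that halo falls steeply with distance and copies the intracellular trace, whereas secreted zinc spreads outward, often in local bursts. Beyond the zona, spill is probably a small fraction of the egg's signal and unlikely to explain clear bursts. An activation without FluoZin-3 would measure it.

Saturation is the other concern. The drop holds about 950 pmol of FluoZin-3 against a rough release of tens of femtomoles, and diffusion replenishes dye near the egg within seconds, so sustained exhaustion is unlikely. Fluo-4, with a dissociation constant near 0.35 μM, will compress micromolar peaks. Calcium-free medium limits influx, however, and compression would tend to weaken a true relationship. Two-second frames should adequately capture responses lasting tens of seconds.

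With peaks normalised to baseline and the ring clear of the halo, the results support zinc release accompanying ionomycin activation, with stronger calcium responses tending to accompany greater release. This fits calcium-triggered exocytosis. It does not establish proportionality or causation, since egg condition and ionophore delivery could affect both peaks. Suppressing the calcium rise with BAPTA-AM would be a useful next test, allowing for its ability to bind zinc too.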